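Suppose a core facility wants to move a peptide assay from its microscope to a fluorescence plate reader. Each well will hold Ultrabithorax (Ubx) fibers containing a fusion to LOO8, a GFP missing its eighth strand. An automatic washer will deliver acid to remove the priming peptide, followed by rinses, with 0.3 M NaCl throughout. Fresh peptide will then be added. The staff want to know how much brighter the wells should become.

The telling detail is that LOO8 will be emptied inside a Ubx fiber at only 0.3 M NaCl.

**1. What response should the staff expect?**

They should expect no significant recovery. Stripping and washing these fibers at 0.3–0.5 M NaCl leaves them unresponsive, and detergents do not rescue them at 0.3 M. A different reader cannot fix that. The likely cause is that negative residues around the vacant pocket cling to positively charged Ubx and keep peptide out. Salt would screen that attraction, although it might instead protect the sensor in acid or assist refolding.

**2. How should the wells be prepared?**

Make fibers from 10% LOO8-Ubx and 90% plain Ubx. This lowers leftover fluorescence by a variable amount, but it also weakens the signal and will not restore sensing by itself. Select diameters of 10–20 µm, because thicker fibers hold more background and very thin ones break.

Program a 10-minute strip in 0.1 M glycine-HCl at pH 2.0, followed by three 10-minute phosphate washes at pH 8.0. Most importantly, supply 1.0–1.25 M NaCl in all four steps, since it is still unclear which ones require it. Do not round up to 1.5 M, where background is high and cannot be told from signal.

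Add 120 µM peptide in phosphate with 0.5 M NaCl and leave the plate overnight at 25°C. Give matched wells the same treatment without peptide, then read both sets at identical settings.

**3. What would show that the transfer works?**

Peptide wells must be clearly brighter than the no-peptide wells, because residual glow alone proves nothing. This preparation raises fiber signal-to-noise from about 1 to about 3 for a single cycle, though the staff should measure the figure on their own reader. They should refill the washer with the saltier solutions and accept the assay once the two sets of wells separate.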